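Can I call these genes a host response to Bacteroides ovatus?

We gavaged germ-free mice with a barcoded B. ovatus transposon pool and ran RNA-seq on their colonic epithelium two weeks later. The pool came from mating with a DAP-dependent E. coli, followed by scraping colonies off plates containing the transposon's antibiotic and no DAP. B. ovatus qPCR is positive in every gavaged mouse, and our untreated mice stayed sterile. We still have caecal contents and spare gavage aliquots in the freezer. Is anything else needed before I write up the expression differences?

Yes, you need to look for your E. coli donor in those mice. It carries the transposon and usually resists the antibiotic, so lack of diaminopimelic acid (DAP) may have been all that held it back. Survivors get scraped into the pool, and E. coli that can grow in a germ-free gut commonly reaches 10⁹ cells per gram. Your epithelium could be responding to it. Your primers cannot see it, and your sterile controls never received the pool. How often this happens is not established, so check your own material.

1. Grow a spare aliquot as you did for gavage and plate it aerobically, which excludes B. ovatus, with and without DAP. Growth only with DAP points to donor. Growth without it points to an escapee or another contaminant. No colonies from N plated library cells puts the culturable donor fraction below about 3/N, with 95% confidence.

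2. If you find donor, add an independent counterselection that B. ovatus tolerates, then recheck purity and insertion diversity before reusing the pool.

3. Whatever the plates show, run shotgun taxonomic profiling on caecal DNA, or at least E. coli qPCR. This matters most for your existing data. Include germ-free samples, extraction blanks and a donor-spiked control. Confirm positives with donor-specific markers and culture, since DNA can come from dead cells.

4. Divide each species' read count by its genome size, rescale these values to sum to one, and multiply by total cells per gram from flow cytometry.

5. If only B. ovatus appears, report monocolonisation with your detection limit. If both appear, report a mixed exposure with both loads. If testing fails, write "mice given the library" and say that donor carryover was not excluded.

Should the donor turn up, reproduce the key expression changes with pure wild-type B. ovatus or a verified donor-free pool before assigning them to that species.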